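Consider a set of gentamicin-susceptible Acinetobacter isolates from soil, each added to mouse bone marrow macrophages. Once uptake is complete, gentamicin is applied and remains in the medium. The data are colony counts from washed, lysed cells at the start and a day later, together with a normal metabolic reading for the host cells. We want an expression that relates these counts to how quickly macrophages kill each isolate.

The usual calculation attributes falling counts to killing, which ignores live exit. With constant division, killing and exit rates g, k and e, dL/dt = (g − k − e)L for intracellular count L, so L/L0 = exp[(g − k − e)t]. Killing and exit are indistinguishable, whatever bulk viability shows.

To isolate e, wash, withdraw antibiotic for w ≈ 2 hours, and plate supernatant (S) and lysate (L). For modest release, e ≈ S/[(S+L)w].

This assumes no extracellular division, which optical density can miss. Plate each isolate's macrophage-free supernatant over time, and reduce w if counts increase within it.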